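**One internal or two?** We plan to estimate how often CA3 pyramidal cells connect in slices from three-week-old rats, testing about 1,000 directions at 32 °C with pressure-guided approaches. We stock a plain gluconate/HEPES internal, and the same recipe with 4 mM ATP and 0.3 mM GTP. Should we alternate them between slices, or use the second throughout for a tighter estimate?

**Best answer.** Notice that a solution belonging to the measurement reaches the living structure before you read anything. Whenever that happens, the assay may depress the activity it measures, and more samples just give a more precise depressed value. Microbiologists meet this when they add unlabelled metal to follow a tracer's exit from bacteria: too much can slow the exit, possibly by inhibiting the cells or diluting the tracer inside.

Your added solution is whatever escapes the pipette on approach. If it silences synapses, you will call connected cells unconnected.

That can happen in rat CA3, possibly through spilled ATP and GTP. Clean recordings can yield 1% or less, where nucleotide-free pipettes or voltage imaging find 4–5%, though the size is uncertain. So alternate, with one internal per slice and about 500 directions each. Match subregion and cell spacing, monitor rundown with the plain recipe, and compare the rates with intervals that allow for clustering by animal before calling the circuit sparse.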